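Smoothing is meant to reduce noise in brain images. A method that stops at anatomical borders averages fewer voxels than an ordinary one of equal width. Where the accuracy score penalises averaging, it can therefore win without anatomy contributing anything.

Nanoparticle crossing times in air-exposed lung cultures invite a similar mistake. Lines build surface liquid of unequal depth, and deeper liquid possibly delays particles, making the cells appear sluggish. Each ranking may be set by a quantity nobody meant to compare.

Consider a worked case.

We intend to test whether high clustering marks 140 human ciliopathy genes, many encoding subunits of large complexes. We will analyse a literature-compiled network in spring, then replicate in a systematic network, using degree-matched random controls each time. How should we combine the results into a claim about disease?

Both analyses inherit the same imbalance between groups. Complex membership, like lighter smoothing or shallower liquid, can lift the score unaided. Both networks will probably show high clustering, and their agreement could be mistaken for confirmation of a disease effect.

Neither systematic screening nor degree matching removes the topology of the functions in which disease genes concentrate. Before combining anything, build 1,000 function-matched non-disease sets per network. Since annotations overlap, begin each at random and swap genes singly, keeping changes that improve the match across several dozen process terms. Report each network separately, and claim a replicated difference beyond annotated function only if it survives matching in both.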